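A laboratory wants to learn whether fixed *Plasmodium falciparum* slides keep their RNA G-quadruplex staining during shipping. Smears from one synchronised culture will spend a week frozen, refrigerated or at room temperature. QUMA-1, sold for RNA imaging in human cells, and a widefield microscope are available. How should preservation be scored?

Any score would depend on one label staying exclusive in unfamiliar material. If something else shares the label, its abundance can disguise the target's scarcity. Thus a reporter used to count mouse innate lymphoid cells also marks T cells, some of which escape exclusion and swell the tally. Here, durable DNA could keep a slide bright after its RNA has decayed, making poor storage look acceptable.

In these parasites, much QUMA-1 fluorescence is nuclear and DNase-sensitive, and only part is RNase-sensitive, so total brightness overstates surviving RNA. For each storage condition and for fresh slides, run permeabilised smears through one hour at 37°C in DNase (about 0.12 U/µl), RNases A and T1, or buffer. Apply 1 µM QUMA-1, with DAPI to confirm digestion. Score preservation by the DNase-resistant, RNase-sensitive signal retained.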